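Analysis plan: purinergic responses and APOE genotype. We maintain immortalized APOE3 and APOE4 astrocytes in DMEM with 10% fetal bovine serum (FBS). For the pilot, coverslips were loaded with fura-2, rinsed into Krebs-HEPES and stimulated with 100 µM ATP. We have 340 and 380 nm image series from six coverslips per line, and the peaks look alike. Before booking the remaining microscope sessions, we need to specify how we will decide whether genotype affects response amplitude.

Each trace reflects both the cell's genotype and its bath over the preceding minutes. Within 2-5 minutes of losing serum, APOE3 peaks climb to the APOE4 level, erasing a roughly 2.5-fold difference. The pilot therefore cannot establish equivalence.

We will collect the primary data in Krebs-HEPES with 10% FBS from one lot. That solution will be used for washing, 20-30 minutes of de-esterification, perfusion at 37°C and ATP dilution. A second group of coverslips will spend five minutes without serum before stimulation. A third will undergo withdrawal and then five minutes back in serum.

The outcome will be the peak rise above rest in background-subtracted F340/F380. Using at least three passages, we will test the genotype-by-bath interaction and estimate the genotype difference in serum. Baths will never be pooled.

Because the evidence comes from one pair of lines, we will check that withdrawal reversibly raises only APOE3 peaks and repeat with another serum lot. If peaks match in serum, we will rule out dye saturation before reporting no effect.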